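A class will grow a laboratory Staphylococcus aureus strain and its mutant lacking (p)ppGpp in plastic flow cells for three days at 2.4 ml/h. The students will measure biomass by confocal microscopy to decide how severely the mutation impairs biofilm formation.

Why not score everything as biofilm? After flushing, such mutants of some S. aureus strains leave only residual aggregates, which might be loose cells or fragile biofilm. Counting everything could understate the defect, and washing could exaggerate it.

What should the students do? They should film marked fields for drift at the growth flow, and take z-stacks of both strains before and after an identical, much faster flush that spares the parent's structures.

What should they report? If the mutant-to-parent biomass ratio barely changes, one value suffices. If it falls, they should give both.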